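When can a healthy reading come from almost nothing? Preparations of the yeast respiratory enzyme complex I can contain another enzyme that also oxidises NADH. An inactive variant then seems to work, until it is given a substrate that only complex I can use.

Calipers on a mouse's cheek span muscle as well as tumor, and can register a substantial volume where hardly any tumor exists. Imaging is needed for a useful baseline. In each case a bystander is counted, and matters most when the target is scarce.

**Exercise**

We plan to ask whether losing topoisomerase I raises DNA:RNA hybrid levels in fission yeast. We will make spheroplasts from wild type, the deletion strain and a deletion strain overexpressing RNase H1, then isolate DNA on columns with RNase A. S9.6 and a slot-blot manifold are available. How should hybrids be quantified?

**Solution**

Antibody binding is another reading to which bystanders can add. Double-stranded RNA corresponds to the second enzyme or the muscle: it can persist through RNase A, and S9.6 binds it. It interferes with hybrid mapping in yeast, so these bands may exaggerate accumulation, by an amount that must be measured.

Overexpression cannot be trusted to expose it. In E. coli, the RNA signal can rise in the R-loop-prone mutant and recede with RNase HI overproduction, just as hybrids should.

Rather than switching substrate or instrument, destroy the bystander. Divide each sample into 300 ng portions for mock digestion, RNase III (about 2 units), and RNase III plus RNase H. Incubate for three hours at 37°C, repurify and load equally. The first two bands estimate the interference; the second minus the third measures hybrid.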